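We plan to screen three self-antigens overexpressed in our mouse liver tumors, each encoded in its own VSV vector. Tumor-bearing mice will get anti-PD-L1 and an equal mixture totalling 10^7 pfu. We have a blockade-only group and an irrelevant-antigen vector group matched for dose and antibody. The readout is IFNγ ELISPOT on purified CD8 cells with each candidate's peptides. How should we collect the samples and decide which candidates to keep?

Most people would worry that viral inflammation will make everything look positive, but your matched vector group takes care of that.

I'd think harder about the fact that you'll be rejecting candidates whose speed you don't know, in a system with a conspicuous fast response. The fast process tends to set the sampling date, and whatever is still getting started is then scored as a failure. Plant biologists meet this when making bioplastic in leaves: fluorescent reporters peak within five days, when a working pathway may have no measurable polymer to show.

Your equivalent of the reporter is the antiviral response, which peaks around days 7–10. Harvest then and you could discard your only useful antigen.

CD8 responses to a VSV-encoded tumor self-antigen can keep growing afterward, and at the roughly 3 × 10^6 pfu each vector gets in your mixture, one can be invisible at day 10 yet positive at day 30. Why is unsettled, and the timing rests on little evidence. Start by putting the deciding harvest 30 days after the last dose, with both control groups, and treat early enough for those controls to survive. Use any day 10 cohort only for kinetics. Subtract unstimulated spots, keep candidates that exceed the same-day vector control, and retest negatives singly at 10^7 pfu before dropping them.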